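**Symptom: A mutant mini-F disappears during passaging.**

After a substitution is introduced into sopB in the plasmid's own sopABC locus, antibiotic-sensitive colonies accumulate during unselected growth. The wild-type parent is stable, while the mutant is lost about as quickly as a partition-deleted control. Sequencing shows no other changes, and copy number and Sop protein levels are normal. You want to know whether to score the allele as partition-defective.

**Diagnosis:** Score it as defective. Expression beside the centromere can make weakened alleles look healthy, so near-wild-type stability calls for retesting with the operon on a separate low-copy plasmid. Your mutant already reaches the partition-free ceiling, leaving no hidden loss for that test to expose.

**Action:** Keep the present construct. Calculate loss per generation as 1 − (Fₙ/F₀)^(1/n), where F is the resistant fraction and n counts generations. Sample early, while resistant colonies remain plentiful, and report the rate beside those of both controls.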